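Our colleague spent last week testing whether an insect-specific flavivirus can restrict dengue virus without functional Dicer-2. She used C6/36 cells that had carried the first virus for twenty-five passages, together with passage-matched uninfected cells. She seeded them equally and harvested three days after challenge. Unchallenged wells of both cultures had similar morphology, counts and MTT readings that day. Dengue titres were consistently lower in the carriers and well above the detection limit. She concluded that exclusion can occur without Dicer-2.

The point to check in this design is whether the first virus has harmed the cells. Acute infection of an RNAi-deficient line can cause enough damage to imitate exclusion, even with equal seeding, because the decline may come after challenge. Low titres would then leave the requirement for Dicer-2 unanswered.

Her cultures do not have that problem. The infection was long established, and the carriers matched the uninfected cells in number, appearance and metabolic activity on harvest day. Those observations come at the end of the period in which dengue virus was being produced, when delayed damage would have shown itself.

She should proceed with the standard analysis, calculating log10(titre in control cells / titre in carriers) for each independent replicate and reporting the mean with its uncertainty. The existing MTT readings belong beside that estimate. Her titres are within the measurable range, and no further damage control is needed.

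Her conclusion stands as worded. These persistently infected cells exclude dengue virus without functional Dicer-2, although RNAi might still add to exclusion in competent cells.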